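Reading hastily, I'd take a strong pellet band of the structural protein Gag as proof of non-infectious virus-like particles. Yet a mutant making no recognisable particles can give that band, probably because clumped protein sediments on membrane scraps.

Calipers on a mouse's cheek mislead similarly. They pinch muscle along with tumor, so an almost tumor-free animal can register a respectable volume, however often it is remeasured. Both readings include something besides their namesake.

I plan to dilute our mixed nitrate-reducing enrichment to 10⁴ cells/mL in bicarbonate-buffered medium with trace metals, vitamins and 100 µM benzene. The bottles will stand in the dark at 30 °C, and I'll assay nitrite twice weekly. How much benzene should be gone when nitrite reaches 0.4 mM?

I'd be crediting one process with a shared total, which exaggerates it most when its share is small. Nitrite is my band or caliper reading, and nitrate reduction by other community members is my debris or muscle. Dividing by ten would claim 40 µM consumed, possibly all imaginary.

I should expect little or none gone. Cells can multiply and make around 0.5 mM nitrite before touching benzene, probably by using vitamins, and nitrite accumulation slows once degradation starts. That level may differ in my culture. I'll measure benzene by gas chromatography beside uninoculated, benzene-free and vitamin-free controls, and record early nitrite only as nitrate-reducing activity.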